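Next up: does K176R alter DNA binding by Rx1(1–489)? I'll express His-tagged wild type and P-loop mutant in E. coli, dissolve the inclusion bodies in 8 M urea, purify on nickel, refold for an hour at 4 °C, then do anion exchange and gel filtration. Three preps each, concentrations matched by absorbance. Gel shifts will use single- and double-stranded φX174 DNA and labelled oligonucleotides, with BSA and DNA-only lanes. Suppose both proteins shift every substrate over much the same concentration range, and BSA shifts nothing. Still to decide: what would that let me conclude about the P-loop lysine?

With refolded proteins, my first thought is that the mutant might fold less well than the wild type. That would chiefly complicate a loss of binding, though, and you are supposing there is none. To hide a real effect, a difference in active fraction would have to offset a difference in affinity closely, across every substrate and three preparations. That is unlikely.

Could both shifts come from something shared, such as sticky aggregates or an E. coli contaminant? BSA is acidic and does little to exclude those. However, denaturing nickel capture followed by two more columns makes a dominant contaminant unlikely, and gel filtration should remove large aggregates. Provided you use a clean, included peak and see complexes entering the gel, I would attribute the binding to Rx1.

The main limit concerns what the substitution tests. Arginine retains the positive charge while usually disrupting the lysine's role in nucleotide binding and hydrolysis. Also, urea will strip bound nucleotide, and you list none being added back, so both proteins may be largely nucleotide-free. This leaves your comparison valid under these conditions, but it could miss a difference that appears only with ATP or ADP bound.

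You could conclude that K176R does not appreciably alter the apparent affinity of Rx1(1–489) for single- or double-stranded DNA, so lysine specifically is not required at position 176 for this basal binding. Report the midpoints and their ratio to show how large a change you can exclude. The result would not show that the charge is dispensable, or that the lysine is irrelevant to nucleotide regulation, DNA distortion or signalling by the full receptor. If you want to extend the claim to nucleotide control, repeat the titrations with magnesium plus ADP or ATP, and confirm that the wild type binds nucleotide.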